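A biochemist would naturally assume that a protein boiled in detergent and cut from a gel is clean. Yet I read that bacterial RNA can stay with it and make its DNA binding look feeble, probably by blocking the binding surface. The broader point is that an unnoticed companion can silence an assay.

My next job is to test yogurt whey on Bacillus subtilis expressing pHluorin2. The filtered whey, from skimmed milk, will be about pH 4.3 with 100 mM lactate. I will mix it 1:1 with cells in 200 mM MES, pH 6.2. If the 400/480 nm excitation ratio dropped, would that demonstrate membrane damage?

My sample also brings more than its active ingredient, and the extras could quell the signal. Acid and lactate stand where the RNA stood, although here the reporter is what suffers. With Listeria, similar liquid can dim pHluorin2 and erase both peaks despite the buffer, for reasons unknown, making false hits and misses possible. I can only suspect this in Bacillus, but a drop alone would prove little.

I will neutralize the whey to pH 6.2 with NaOH and compare full excitation scans against raw whey, which should reveal any collapse. I will claim damage only if the drop persists after neutralization, in wells whose 440 nm reading is lower than the mean of the 400 and 480 nm readings.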